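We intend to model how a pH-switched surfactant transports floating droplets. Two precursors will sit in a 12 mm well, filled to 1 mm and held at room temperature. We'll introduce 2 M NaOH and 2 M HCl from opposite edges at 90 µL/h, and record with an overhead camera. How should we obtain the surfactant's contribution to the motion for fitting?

Your camera will record the combined effect of a specific reaction and a substantial addition of material. Wherever the material gives a signal itself, fitting the total inflates the specific part. Some fluorescent protease probes illustrate this: they mark albumin even without their reactive group, so each gel band must be attributed individually.

Circulation and clustering are your two bands. Fit both to surface tension, and your model will absorb the feeds' stirring into its surfactant parameters.

Opposed molar feeds can generate paired vortices here without surfactant, so motion away from the base doesn't establish Marangoni flow. Buoyancy may be responsible. It could approach 1 mm/s before dilution, against about 2 µm/s for pumping.

Repeat the experiment without each precursor in turn, at unchanged depth and feed rate. Obtain velocity fields by particle image velocimetry, averaged over two minutes, and score clustering independently. Put the circulation that survives both omissions into your model as feed-driven flow. Fit the surfactant terms to the clustering and any reproducible change in speed.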